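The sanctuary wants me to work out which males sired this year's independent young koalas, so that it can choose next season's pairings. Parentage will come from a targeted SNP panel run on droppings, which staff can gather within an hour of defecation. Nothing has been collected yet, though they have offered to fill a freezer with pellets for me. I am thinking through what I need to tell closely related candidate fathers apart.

Separating related sires takes plenty of loci called in both parent and offspring. If I accept frozen pellets and shave them, most loci could be blank in each animal, leaving few to compare and perhaps filtering out the true father.

So I will ask staff to capture the surface cells at pickup. Each firm pellet goes into the kit's starting volume of lysis buffer, gets shaken all over without breaking, and comes out again. I will stress that shaking is essential. They will freeze the liquid at −20°C straight away, and I will extract it within a month, checking missingness and replicate agreement before assigning fathers.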